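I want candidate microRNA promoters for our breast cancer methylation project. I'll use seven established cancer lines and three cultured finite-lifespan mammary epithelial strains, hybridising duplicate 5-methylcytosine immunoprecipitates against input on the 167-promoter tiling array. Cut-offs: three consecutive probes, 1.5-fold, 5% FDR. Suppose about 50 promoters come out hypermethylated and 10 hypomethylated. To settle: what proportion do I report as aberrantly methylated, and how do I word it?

The arithmetic gives 60 of 167 promoters, or 36%, and the wording depends on what else could produce those differences.

Medium, serum and repeated passage on plastic select cells and allow CpG island methylation to accumulate. The normal strains are also cultured, which controls for some of this, but they have undergone far fewer divisions. Some of the 50 gains may therefore be absent from tumours. That would matter for an estimate of prevalence in patients. To defeat a candidate screen, however, nearly all would have to be culture-specific, which is unlikely because breast cancer lines retain much tumour-associated methylation.

Shearing, denaturation and capture on antibody-coated beads also favour some fragments, particularly CpG-rich ones. Each promoter is compared with the same sequence in normal cells, so these preferences largely cancel, and matched input largely corrects for the lines' altered copy numbers. Residual bias could move borderline calls, but is unlikely to generate dozens of 1.5-fold differences across consecutive probes. The 5% false discovery rate implies up to roughly three chance calls on average.

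The figure to report is 36%, with both directions stated: "Of 167 microRNA promoters examined, 60 (36%) were aberrantly methylated in seven breast cancer cell lines relative to three finite-lifespan mammary epithelial strains, comprising 50 (30%) hypermethylated and 10 (6%) hypomethylated promoters." These are suitable candidates for bisulfite confirmation and subsequent testing in primary tumours.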